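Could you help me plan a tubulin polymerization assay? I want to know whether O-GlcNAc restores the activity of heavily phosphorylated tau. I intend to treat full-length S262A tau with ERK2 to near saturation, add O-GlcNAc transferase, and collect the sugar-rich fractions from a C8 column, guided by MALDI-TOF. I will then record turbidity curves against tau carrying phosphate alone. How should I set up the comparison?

Change the preparation first, because poorly glycosylated tau could conceal a rescue. Heavy phosphorylation boosts glycosylation about 1.4-fold, but on the limited evidence available, C8 then gives no enrichment that MALDI-TOF can detect. Unphosphorylated tau does enrich.

Glycosylate, fractionate, and pool the richest fractions, confirming them by mass and click labeling. Reglycosylate and refractionate the rest, expecting to keep about a third overall. Then treat this pool and unglycosylated tau identically with ERK2. Their phosphate totals will be similar. Verify the sites you need by NMR, and run those two preparations at equal concentrations.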